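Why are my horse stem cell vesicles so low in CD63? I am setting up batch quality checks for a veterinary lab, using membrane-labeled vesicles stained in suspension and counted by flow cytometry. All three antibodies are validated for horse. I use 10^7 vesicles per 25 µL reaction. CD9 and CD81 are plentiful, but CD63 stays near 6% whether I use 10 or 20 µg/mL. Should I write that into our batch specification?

Best answer: Both of your antibody doses were tested in just 25 µL. That volume can yield about a quarter of the CD63 positivity seen in 100 µL, even when doubling antibody does nothing and CD9 and CD81 are unaffected. This is unconfirmed for horse vesicles, so check before setting a specification.

For each marker, compare 25 with 100 µL using 2.5 × 10^6 and 10^7 vesicles, across 2.5–20 µg/mL with matched isotypes. Keep the cheapest condition where neither more volume, fewer vesicles nor more antibody increases the positive percentage.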